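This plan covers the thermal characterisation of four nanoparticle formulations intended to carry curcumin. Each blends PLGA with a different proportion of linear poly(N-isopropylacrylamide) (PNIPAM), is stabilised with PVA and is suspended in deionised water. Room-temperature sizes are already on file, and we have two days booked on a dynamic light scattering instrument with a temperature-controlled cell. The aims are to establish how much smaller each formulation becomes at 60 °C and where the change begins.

The conventional design would climb in small increments with long holds, but it assumes one equilibrium size per temperature. With uncrosslinked PNIPAM, hot size depends on the speed of passage through roughly 32–35 °C. A formulation that halves its diameter when heated quickly may lose under a tenth when heated slowly, and holding it hot in water is unlikely to close the gap. Our primary outcome will therefore come from direct jumps.

1. We will use one concentration throughout and inspect cold volume distributions for peaks at 10–25 nm, which suggest free polymer.
2. We will collect five readings at 25 °C, about 10 seconds apart.
3. We will heat straight to 60 °C at 10 °C/min or faster, logging the rate the liquid achieves and matching it across formulations.
4. After about 30 seconds, or once any drift ends, we will collect five hot readings.
5. We will cool to 25 °C, verify that the starting distribution returns, and complete three to five cycles.
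6. A separate run will locate the transition, using 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Its effective rate is the step size divided by the combined ramp, hold and reading time. We expect it to end at a larger diameter.
7. If the endpoints differ, we will run continuous ramps from 0.1 °C/min to our maximum, resetting at 25 °C each time, and fit hot diameter as d = a − b·log₁₀(rate). Evidence for this curve is narrow, so each formulation gets its own fit.

We will report 100 × (1 − hot diameter/cold diameter) alongside heating rate, distribution weighting, medium and time since heating. No formulation will be classed as unresponsive without a jump, although PVA-poor ones may change little even then. Any follow-up in saline will use prompt readings and a water control, since hot PNIPAM can aggregate for hours in salt.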